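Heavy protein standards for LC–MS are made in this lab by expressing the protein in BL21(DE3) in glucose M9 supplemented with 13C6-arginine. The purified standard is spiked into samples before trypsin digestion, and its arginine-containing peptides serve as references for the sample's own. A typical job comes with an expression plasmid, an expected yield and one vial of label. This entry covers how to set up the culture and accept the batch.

1. Allow 100–120 mg/L of free arginine, multiplying by 1.2 for the hydrochloride. Counting the arginine in cells and product suggests only 30–50 mg/L, but feedback inhibition does not ensure good labeling at that level. Incorporation rises sigmoidally, from low values up to about 40 mg/L to over 85% at 80–120 mg/L.
2. Let the vial determine the culture volume. Diluting the label costs a disproportionate share of enrichment, whichever instrument reads it.
3. Feed at an OD600 near 0.6 and induce 30 minutes later, so that label is present before production starts. Express for about three hours at 37 °C to stay near the conditions these doses apply to.
4. Digest some standard alone and calculate heavy/(heavy + light) from the areas of peptides with one arginine. Reports from other labs are mixed, so verify each batch. Correct for the remaining light peptide, which would otherwise count as analyte.
5. If enrichment is poor, test small cultures across 40–160 mg/L, fit a sigmoid, and adopt the lowest plateau dose, because your threshold may differ.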